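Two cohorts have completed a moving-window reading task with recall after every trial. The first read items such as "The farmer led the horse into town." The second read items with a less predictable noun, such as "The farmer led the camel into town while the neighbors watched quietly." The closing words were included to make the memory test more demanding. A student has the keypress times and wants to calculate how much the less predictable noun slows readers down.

Write a word's reading time as a baseline multiplied by a predictability factor P and a sentence-length factor K. The first cohort supplies the baseline T, and the second supplies T × P × K. Their ratio is therefore P × K.

Reading that ratio as P assumes K = 1, because the extra words come later. Yet longer sentences can speed earlier words even as recall becomes harder, making K roughly 0.75. A hypothetical 20% predictability cost would then give 1.20 × 0.75 = 0.90, an apparent 10% benefit. Choosing another region does not help, since K can affect them all.

One ratio cannot determine two unknowns, so the design must make K cancel. Put both nouns in the twelve-word frame, assign versions randomly, and hold probes, fillers and trial counts constant. The ratio becomes (T × P × K)/(T × K) = P.

Estimate it with log(RT) ~ noun + (1 | participant) + (1 | item), coding predictable as −0.5 and less predictable as +0.5. For noun coefficient b, P = exp(b).

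Do not simply divide the old ratio by 0.75, because evidence for that value is thin. To measure K, randomize length while keeping the noun fixed.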